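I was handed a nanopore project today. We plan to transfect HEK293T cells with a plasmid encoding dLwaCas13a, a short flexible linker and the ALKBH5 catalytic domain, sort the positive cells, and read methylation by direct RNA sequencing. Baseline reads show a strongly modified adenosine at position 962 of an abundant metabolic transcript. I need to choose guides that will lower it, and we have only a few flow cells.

My instinct is to leave 962 unpaired, since ALKBH5 favours single-stranded RNA. But I need to design for this particular fusion, which demethylates a base lying under its guide and may do nothing from even 3 nt away. Reading the result with a nanopore won't alter that. Nor can I borrow spacing from dCas13b work with the full-length enzyme.

So my first window is 948–975, or −14 to +13 around the site. Nobody has established the best position within the spacer, so I'll add 943–970 and 953–980. I'll check that each 28-nt window is unique and order its reverse complement.

I can't explain how the enzyme reaches a covered base, and the sharp cutoff is thinly supported. One flanking guide will check it here, as a likely negative.

To save flow cells, I'll screen by SELECT, where more product means less methylation. Then I'll sequence the winner, the same guide with inactive H204A, and a non-targeting control. I expect a partial drop in the modified fraction, and I'll score nearby sites individually.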